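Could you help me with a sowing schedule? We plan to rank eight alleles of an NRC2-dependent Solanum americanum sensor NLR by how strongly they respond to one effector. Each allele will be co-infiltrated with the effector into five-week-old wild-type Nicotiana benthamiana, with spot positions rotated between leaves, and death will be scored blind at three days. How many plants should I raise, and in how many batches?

Variation between leaves is the usual threat to a ranking, but rotating the positions spreads it fairly. What affects your sowing more is that the component being ranked comes from one species, while the partners that carry its signal come from another. Parts that have never had to work together can switch each other on with no stimulus, and repeating the measurement only makes that false response more precise.

Your alleles will signal through the leaf's NRC helpers. Any allele that sets them off unprompted could top the ranking in every batch, even if it barely recognises the effector. Nobody knows how common this is, so I wouldn't fill the growth room yet.

A transferred sensor can activate N. benthamiana's own NRCs without an effector, and a weaker promoter may not prevent it. Sow a pilot tray each of wild type and the nrc2/3/4 knockout, and express every allele alone in both. Death confined to wild type implicates the resident helpers. If you see it, test S. americanum NRC2 in the knockout, alone and with each allele. It should stay quiet throughout, yet support death with a known compatible sensor and effector.

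Three independent sowings of about six plants are then a reasonable start, adjusted to the scatter in your scores. If any allele needs the replacement, make all three sowings knockouts, and deliver allele, effector and the validated donor helper together, beside a matching spot without effector.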